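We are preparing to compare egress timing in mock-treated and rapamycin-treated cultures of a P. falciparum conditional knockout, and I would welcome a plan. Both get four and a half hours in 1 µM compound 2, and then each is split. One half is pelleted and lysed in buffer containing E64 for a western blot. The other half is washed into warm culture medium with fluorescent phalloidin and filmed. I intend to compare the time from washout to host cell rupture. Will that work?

Yes, your design supports that comparison. Egress timings become suspect when the living cells are exposed to E64, which can make vacuole rupture and poration take about twice as long and may blur differences between lines. Experience with that effect is mixed, so check it with and without the drug if you ever add it to a dish. Here it goes only into the lysate and never meets the cells you film. Proceed in the standard way.

1. Stagger the cultures so that each has had the same four and a half hours of arrest when its turn at the microscope comes.
2. Wash into your phalloidin medium at 37°C, and note the washout time as zero.
3. Begin every movie after the same interval, no more than about 4.5 minutes.
4. Let the first pair run to about 30 minutes. Controls should mostly rupture between roughly 7 and 20 minutes, but use your own distributions to set the final duration, extending it if knockout cells are still bursting.
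5. Log host rupture for every schizont. If you also want vacuole rupture, look by DIC for an abrupt drop in contrast with more distinct, mobile merozoites. Poration needs rapid frames, and where you miss it, host rupture gives an upper bound.
6. Enter cells that have already burst in the opening frame as rupturing at or before that time, since dropping them makes a fast population look slower. State what fraction never bursts during the movie.
7. Repeat with independent cultures. Take the rapamycin-minus-mock difference in median time for each repeat, and report the average difference with its confidence interval.
8. If knockout egress looks abnormal, confirm the appearance in schizonts that have never seen a PKG inhibitor.

You can read the resulting times at face value as egress kinetics after washout, and prepare the blot samples as planned.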